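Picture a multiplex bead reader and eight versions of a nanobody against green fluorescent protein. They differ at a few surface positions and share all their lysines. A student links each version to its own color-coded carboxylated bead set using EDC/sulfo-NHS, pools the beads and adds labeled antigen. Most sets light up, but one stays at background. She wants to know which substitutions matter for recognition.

That dark bead may represent a perfectly good nanobody. Even with lysines untouched, substitutions can upset random coupling, probably by reducing the amount attached or turning the binding face inward. This warning comes from limited liposome evidence, but her beads use the same chemistry. She should give every version, parent included, the same Avi-tag away from the binding loops, biotinylate with BirA, remove free biotin, and load streptavidin beads equally. If the signal returns, attachment was the likely culprit. Meanwhile, all she can claim is that this conjugate showed no detectable binding.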